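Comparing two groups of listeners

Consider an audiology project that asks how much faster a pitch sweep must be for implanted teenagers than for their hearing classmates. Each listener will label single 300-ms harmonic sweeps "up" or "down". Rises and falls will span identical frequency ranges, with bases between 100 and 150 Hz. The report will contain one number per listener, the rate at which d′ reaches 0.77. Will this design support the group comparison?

Direction labels carry two biases. Listeners judge shallow sweeps partly by how high they sound, even with a randomised base, and implant users, like hearing children to a smaller degree, often answer "up" to steep falls. These matter when a project interprets accuracy for each direction or sets a demanding criterion, since labelling thresholds lose reliability above d′ = 1.5. Such projects are better served by having listeners pick the odd sweep from a set sharing one frequency range.

This project reports only thresholds at d′ = 0.77, from range-matched sweeps. At that level the two tasks give similar values. The steep-fall errors still occur, but mostly at rates beyond the part of the curve being read, so changing tasks would do little for the comparison.

At each rate, calculate d′ = z(H) − z(F), where H is the proportion of rises called "up", F is the proportion of falls called "up", and z is the inverse cumulative normal. Find where each listener's curve first reaches 0.77. Keep the up/down task and compare the groups as planned.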